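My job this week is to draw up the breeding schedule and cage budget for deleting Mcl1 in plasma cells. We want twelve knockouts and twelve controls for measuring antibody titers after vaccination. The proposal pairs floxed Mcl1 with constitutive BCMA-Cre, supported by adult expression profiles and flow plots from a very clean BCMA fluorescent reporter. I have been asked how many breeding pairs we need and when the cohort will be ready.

Any cage estimate assumes that the knockouts will be born, and that depends on where Cre acts. The reporter plots cannot settle it, because they show only recent expression. BCMA is also transcribed fleetingly in 4- to 8-cell embryos, and the constitutive Cre can recombine a reporter throughout the mouse. Losing Mcl1 everywhere kills the early embryo. I could therefore get no knockouts, or mosaic survivors whose titers I could not attribute to plasma cells.

I will budget for a pilot only. It will include one reporter litter, with blood and liver compared between Cre carriers and noncarriers. Since the whole-body result rests on a single line and a sensitive reporter, I will also test for the deleted Mcl1 allele by PCR in several organs of Cre-positive heterozygotes.

Meanwhile, I will price an adult-induced CreERT2 design with uninduced controls. Constitutive Blimp1-Cre would not rescue the plan. Any other candidate gets checked at each separate stage, from oocyte through cleavage and blastocyst to early post-implantation, before I give a cohort date.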